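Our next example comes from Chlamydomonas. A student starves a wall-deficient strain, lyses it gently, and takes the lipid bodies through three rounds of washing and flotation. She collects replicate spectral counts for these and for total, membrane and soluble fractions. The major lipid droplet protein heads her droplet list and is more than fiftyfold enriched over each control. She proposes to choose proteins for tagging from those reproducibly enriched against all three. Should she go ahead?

Think about when an enrichment filter gets us into trouble. With harsh breakage and a crude floating layer, even an authentic coat protein may show no enrichment. Perhaps contaminants dilute its share of the droplets, or perhaps coat material spills into the controls. In that situation we let abundance qualify a protein by itself, and we refuse to judge the preparation by the marker's ratio.

Now look at her marker. It is more than fiftyfold enriched against every control. Her procedure has clearly separated the coat from the rest of the cell, so the ratios are informative. Yes, she should go ahead.

She keeps proteins with at least two peptides that turn up in every droplet replicate. She divides each count by protein length, divides again by the sample's sum of those values, and averages. Then she takes the ratio to each control, marking absences and remembering that a handful of spectra gives an unstable ratio. She tags the well-detected, strongly enriched proteins and, as always, checks whether their fluorescence coincides with droplets stained for neutral lipid.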